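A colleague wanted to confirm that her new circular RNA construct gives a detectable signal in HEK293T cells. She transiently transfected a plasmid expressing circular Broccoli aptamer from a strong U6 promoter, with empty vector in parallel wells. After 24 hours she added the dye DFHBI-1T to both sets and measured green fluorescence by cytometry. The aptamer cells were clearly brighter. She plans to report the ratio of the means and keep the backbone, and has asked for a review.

Most people would keep the strong promoter and divide the aptamer signal by the control signal, and that is the right approach here.

Promoter strength needs closer attention when a reporter is kept dark by being destroyed. A tDeg-tagged protein, for example, is degraded unless Pepper RNA protects it. If the cell makes it too quickly, unbound protein builds up and the control glows. Even EFS can be too strong for that reporter in transiently transfected HEK293T cells, which is why one would compare UbC and miniCMV first.

Her fluorescence comes from DFHBI-1T. This small dye emits very little when free and becomes bright when Broccoli holds it rigid. No reporter protein has to be cleared, so there is no degradation capacity to exceed. Her promoter makes the aptamer itself, and weakening it would lower the signal while leaving the dye background unchanged.

She can finish the analysis in the usual way.

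1. Confirm that both sets of cells received the same DNA amount, dye concentration and incubation time.

2. Apply the same live, single-cell gates and detector settings to every sample, and check that the brightest cells remain on scale.

3. Use the empty-vector cells with dye as the negative control, since they account for both autofluorescence and dye background. Include cells without dye if she wants to distinguish the two.

4. Divide mean fluorescence in the aptamer sample by mean fluorescence in that control for each independent transfection.

5. Report the average ratio and its spread, and state whether autofluorescence was subtracted, because subtraction makes the ratio larger.

If the increase holds across transfections, it supports her conclusion that the construct gives a detectable signal. She should keep the backbone and continue with her experiments.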